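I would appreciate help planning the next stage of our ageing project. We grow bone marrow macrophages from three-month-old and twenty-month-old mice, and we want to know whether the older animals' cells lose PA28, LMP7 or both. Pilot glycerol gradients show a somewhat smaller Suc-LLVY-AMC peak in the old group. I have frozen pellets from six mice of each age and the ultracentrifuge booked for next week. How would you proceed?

Reserve lysate from every mouse and probe it for both PA28β and LMP7, since those blots will answer your question. The smaller peak identifies neither protein. PA28 loss may hardly alter it, and accounts of LMP7 loss range from reduced to increased cleavage, with no known explanation.

Evidence on PA28 is limited and results vary among labs, so begin by running wild-type cells and both knockouts through your procedure. Their differences and scatter will tell you what a peak change means.

Freeze and thaw the cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol. Spin equal protein through 20–40% glycerol containing ATP and magnesium at 280,000 g for 20 hours. Incubate fractions with about 100 μM substrate for 30 minutes at 37°C. Sum the peak, expected around 31–33% glycerol, and divide by the young control value.

If PA28 and the peak both fall clearly, suspect an additional defect. Check core abundance with α-subunit blots, and assembly with native gels probed for α4, Rpt6 and PA28β.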